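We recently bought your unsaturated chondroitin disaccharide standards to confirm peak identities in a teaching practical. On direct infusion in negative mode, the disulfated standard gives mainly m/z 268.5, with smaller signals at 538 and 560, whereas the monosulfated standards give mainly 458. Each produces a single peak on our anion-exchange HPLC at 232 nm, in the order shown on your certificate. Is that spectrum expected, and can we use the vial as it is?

Yes, that spectrum is expected, and you can use the vial as it is. The disulfated disaccharide has a free-acid mass of about 539.0, and all three signals belong to it:

1. The peak at m/z 268.5 is the doubly deprotonated ion, which usually dominates because both sulfates readily carry a charge.
2. The peak at 538 is the singly deprotonated ion.
3. The peak at 560 is the singly charged ion with one proton replaced by sodium, which is normal for these salts.

The monosulfated standards have a mass of about 459.1, so 458 is also correct. Single HPLC peaks in the certified order support the identities. Positional isomers share a mass, so assign those by retention time.

For the practical, have students zoom in on 268.5. If resolution allows, they will see isotope peaks 0.5 apart, showing the double charge.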